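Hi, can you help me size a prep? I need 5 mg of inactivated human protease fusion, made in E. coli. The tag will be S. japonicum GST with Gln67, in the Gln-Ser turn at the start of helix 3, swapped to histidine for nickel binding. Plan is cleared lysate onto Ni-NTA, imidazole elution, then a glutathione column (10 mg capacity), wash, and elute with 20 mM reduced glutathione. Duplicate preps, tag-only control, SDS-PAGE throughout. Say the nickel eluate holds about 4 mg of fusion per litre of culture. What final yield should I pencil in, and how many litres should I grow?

Glutathione resin captures GST through the enzyme's own glutathione site, so the tag needs that site intact. The Gln-Ser turn at the start of helix 3 is one of its most conserved parts. Gln67 and Ser68 hydrogen-bond to the amino and carboxylate groups at the gamma-glutamyl end of glutathione, and the glutamine adopts an unusual backbone conformation to do so.

That makes me worry about putting your histidine there. A swap on a remote surface would probably be harmless, but this one replaces a direct ligand contact with a side chain of different shape and hydrogen bonding, in both subunits of the dimer. Even if the tag folds and stays soluble, I would expect much weaker glutathione binding.

So I wouldn't pencil in any useful final yield from this construct. Your 4 mg per litre will probably end up mostly in the glutathione flow-through and wash, with little in the 20 mM eluate. I can't give an exact residual recovery, but growing more culture is a poor remedy. Your tag-only control will suffer the same loss if it carries the mutation.

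I would restore Gln67 and add a His6 tag for the nickel step. If the mutant is already made, run a small sample of its nickel eluate over glutathione beads alongside wild-type GST before scaling up. Should it fail to bind, you could still recover it by following nickel with ion exchange or size exclusion.

With an intact glutathione site and the same 4 mg per litre, a rough recovery of 60–80% gives about 2.5–3 mg per litre. Two litres would just about reach 5 mg, so grow 2.5–3 litres per prep for some margin. That puts 10–12 mg onto a 10 mg column, so load it in two runs or double the resin.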